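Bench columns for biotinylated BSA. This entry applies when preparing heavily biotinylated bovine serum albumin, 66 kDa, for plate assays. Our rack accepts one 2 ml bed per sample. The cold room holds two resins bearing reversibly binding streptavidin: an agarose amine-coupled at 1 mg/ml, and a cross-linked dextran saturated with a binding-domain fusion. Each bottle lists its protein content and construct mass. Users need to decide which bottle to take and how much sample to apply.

1. Convert each label to nmol of tetramer per ml of settled resin, using the complete construct's mass, because anchors add weight without adding sites. Expect roughly 15 for agarose and 5 for dextran.

2. Multiply by albumins bound per tetramer, initially 1.0 for agarose and 1.5 for dextran, and take the resin with the larger product. Choosing by orientation misleads because a threefold shortage of ligand outweighs the gain per molecule. Agarose should bind about twice as much.

3. Multiply by 66 ÷ 1,000 to obtain mass capacities, about 1 and 0.5 mg/ml. Halve the latter for half-saturated dextran, which trades capacity for room to rebind detached ligand.

4. Apply 80% of the bed's capacity to leave a margin. For 2 ml, that is about 1.6 mg on agarose or 0.8 mg on saturated dextran.

5. Verify new batches, since these defaults have a narrow basis and sparse coupling could reverse them. Overload for 30 minutes and subtract flow-through and washes from input. Measure the eluate, because binding does not guarantee recovery.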